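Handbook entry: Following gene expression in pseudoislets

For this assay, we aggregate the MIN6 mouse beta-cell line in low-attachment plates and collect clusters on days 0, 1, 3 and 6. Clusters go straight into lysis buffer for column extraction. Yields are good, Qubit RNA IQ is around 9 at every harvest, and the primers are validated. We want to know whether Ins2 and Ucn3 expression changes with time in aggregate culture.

1. Confirm where the cells came from, because this determines how much checking they need. Freshly isolated islets carry RNase-rich acinar cells, and their early RNA can be badly degraded despite a reassuring IQ. Such material needs electrophoresis first. MIN6 cultures contain no acinar tissue, so there is no reason to presume damage on days 0 and 1.
2. Keep all four harvests and proceed with routine quality checks, since promptly lysed cell lines normally give sound RNA.
3. Treat with DNase and reverse transcribe equal RNA amounts in one batch, so that handling is alike across days.
4. Include no-template and no-reverse-transcriptase controls to reveal contamination and genomic DNA.
5. Check that the reference genes hold steady, because aggregation itself can alter their expression.
6. Subtract the mean reference Ct from each target Ct, then subtract the day 0 average of that difference to obtain ΔΔCt. With efficiencies near 100%, fold change is 2^(−ΔΔCt).
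7. Report the IQ scores, noting that integrity was not confirmed by electrophoresis, so readers know what was measured.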